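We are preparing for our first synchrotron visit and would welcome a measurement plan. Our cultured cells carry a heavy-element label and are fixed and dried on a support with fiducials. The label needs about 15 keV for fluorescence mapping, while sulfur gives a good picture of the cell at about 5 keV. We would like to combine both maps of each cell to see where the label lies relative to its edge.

Acquire every label map at 15 keV before exposing those cells to 5 keV. Finish with sulfur, keeping the dwell as short as a clear outline permits, and do your setup on spare cells.

Order matters because fixation and drying may not stop cells shrinking at the lower energy. With the outline taken first, surface label can appear internal, and fiducials compensate only for drift.

Not all setups show this, so compare photographs from before and after scanning. If a cell got smaller, rely on its initial photograph for the edge.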